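A spectroscopist might assume that soaking fungal threads in a signal-boosting radical will enhance their walls' magnetic resonance signals. Yet soaking can achieve nothing where grinding succeeds, probably because tightly packed polymers exclude the radical.

Likewise, an hour in strong acid can leave coarse cellulose partly undissolved, so its glucose yield reads low. The acid probably enters dense particles slowly, and milling followed by longer swelling improves recovery. In both cases, adding a reagent doesn't ensure its arrival.

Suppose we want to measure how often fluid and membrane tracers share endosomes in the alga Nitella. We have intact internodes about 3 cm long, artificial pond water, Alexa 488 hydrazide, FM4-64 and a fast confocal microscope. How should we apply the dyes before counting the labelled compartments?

These reagents also face packed material, which can make whatever lies behind it seem unresponsive. Here the wall may delay one dye more, so early vesicles would carry a single label and falsely suggest sorting. This probably happens in the related Chara, but remains a suspicion in Nitella.

Grinding would kill the cells, so give both dyes time to enter while cold halts endocytosis. Start from the Chara conditions, loading prechilled cells with 2 mM Alexa and 10 µM FM4-64 together for 45 minutes on ice. Wash cold, chase for about 40 minutes at room temperature, and confirm recovery. Compare with a warm pulse at the same chase time, and extend cold loading until overlap levels off.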